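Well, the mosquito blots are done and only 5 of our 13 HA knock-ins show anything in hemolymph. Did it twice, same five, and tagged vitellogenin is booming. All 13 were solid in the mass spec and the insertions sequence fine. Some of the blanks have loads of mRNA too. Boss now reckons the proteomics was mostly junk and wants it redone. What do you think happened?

I doubt the proteomics was junk, as tag blots may miss half of real circulating proteins. Vitellogenin is too abundant to test sensitivity, and mRNA doesn't guarantee a band. If available, blot five or more known hemolymph proteins with comparable tags and abundance. A similar miss rate would fit a sound list, without proving it.

- Most likely, the eight are too scarce to blot directly. Try anti-HA immunoprecipitation from 50 to 100 mosquitoes' hemolymph, matching the original sex and time after feeding.
- Processing may remove HA. Check for signal peptide and protease cleavage sites, and retag within the mature chain.
- The tag may block secretion or destabilize the protein, which also means moving it.

Meanwhile, see whether the blanks had the weakest mass spec intensities, then blot carcass beside hemolymph. Signal only in carcass suggests retention or tag removal during secretion. Before redoing everything, offer your boss targeted mass spec on those eight in wild-type and knock-in hemolymph, which works with or without the tag.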